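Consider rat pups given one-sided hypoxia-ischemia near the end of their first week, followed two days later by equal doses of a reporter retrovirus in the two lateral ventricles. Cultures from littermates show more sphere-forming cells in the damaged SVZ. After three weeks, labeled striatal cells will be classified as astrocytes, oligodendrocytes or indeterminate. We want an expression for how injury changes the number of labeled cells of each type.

The natural first move is to divide one side's fate percentage by the other's, trusting the spheres to mean that the damaged side has at least as many labeled cells. Following the label shows why this fails.

Let S and P be the accessible stem cells and progenitors dividing at injection, e the infection probability, and g the surviving striatal progeny per founder. The labeled total is N = e(S + P)g.

Because P greatly exceeds S, N is approximately ePg. With equal e, the ratio of injured (i) to contralateral (c) totals is

R = Ni/Nc ≈ (Pi/Pc)(gi/gc).

Stem cell expansion has dropped out. Acute progenitor death remains, predicting R below one. Classifying equal numbers therefore takes 1/R times as much injured tissue.

A fate with fraction f contains Nf cells, so its count ratio is R × (fi/fc). That fate gains cells only when fi/fc exceeds 1/R.

This mechanism is likely, but its experimental support is narrow. Estimate R 48 hours after injection for planning, then use endpoint striatal counts in the fate equation. Counting dividing SVZ cells at injection checks the premise.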